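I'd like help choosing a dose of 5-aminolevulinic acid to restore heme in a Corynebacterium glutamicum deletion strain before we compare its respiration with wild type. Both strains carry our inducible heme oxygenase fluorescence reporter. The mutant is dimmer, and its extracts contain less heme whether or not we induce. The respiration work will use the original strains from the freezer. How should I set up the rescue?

Most people would titrate the precursor until fluorescence matches wild type, but your freezer mutant may have no deficit to rescue. Every measurement involved a heme-consuming reporter, which can leak without inducer and affect genotypes unequally. Without it, the mutant might already have excess heme.

First grow the original, reporter-free strains alongside induced and uninduced reporter strains in your respiration medium. Measure heme chemically per unit biomass across biological replicates, and calculate mutant divided by wild type. Proceed only if the reporter-free ratio is clearly below one, then titrate in those strains by chemical assay.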